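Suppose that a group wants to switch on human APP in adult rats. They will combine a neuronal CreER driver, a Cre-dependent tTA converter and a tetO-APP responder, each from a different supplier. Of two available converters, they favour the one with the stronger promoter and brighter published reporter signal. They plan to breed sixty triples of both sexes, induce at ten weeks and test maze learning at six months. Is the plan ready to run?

Notice where the confidence in the middle component comes from. It was earned with other partners and a different output.

When a system works as a relay, failure at any handover can abolish the final product. A ranking obtained in one assembly therefore need not hold in another, and the loss need not be partial.

Here Cre must remove a stop cassette, the converter must make tTA, and tTA must activate this particular responder. If one step fails, correctly genotyped rats will make no human APP, and their normal learning could be taken to show that the protein is harmless.

For rats this is only a suspicion, but it has a basis in mice. The ztTA converter has a stronger promoter and better reporter performance than ROSA-LNL-tTA, yet with neuronal CreER and tetO-APP it can give no detectable transgene, while ROSA-LNL-tTA gives two to three times endogenous APP. The evidence is limited and the cause unknown.

In mice, then, start with ROSA-LNL-tTA. In rats, treat zero expression as possible with either converter. Before expanding, breed about four animals per group: nontransgenic, responder only, converter plus responder, and triples with and without tamoxifen. Harvest two weeks after induction. Blot with the human-specific antibody 6E10 beside a known positive lysate, and measure total APP with Y188. If human APP is absent, check cassette excision and tTA transcripts, or try the other converter.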